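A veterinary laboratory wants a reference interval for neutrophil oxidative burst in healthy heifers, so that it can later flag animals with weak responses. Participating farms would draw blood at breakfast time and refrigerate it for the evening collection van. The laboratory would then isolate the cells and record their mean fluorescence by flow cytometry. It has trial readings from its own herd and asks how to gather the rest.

Let v be the viable fraction at isolation, B the mean signal of viable cells, and D that of dying cells. The measured mean is M = vB + (1 − v)D. When D is small, M is approximately vB.

Neutrophils undergo apoptosis even in chilled ACD or EDTA blood. Thus v, about 0.9 through three hours, approaches 0.8 at six and two-thirds or less at twelve. Evening processing could lower M by a quarter or more, pulling the reference interval down until weak responders look normal. Dividing by v is unsafe because B may change too.

The delay itself must therefore be limited. The first tube waits through bleeding, packing, travel and handover, so:

Bleeding window = 180 minutes − packing − travel − handover − margin.

Arrange dedicated transport to fit, or isolate on site, for reference and test animals alike. Keep delays and medium glucose consistent. Because three hours is a thinly supported limit, compare paired tubes processed immediately and at the longest delay, measuring v as annexin V and propidium iodide double-negative neutrophils over all neutrophils.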